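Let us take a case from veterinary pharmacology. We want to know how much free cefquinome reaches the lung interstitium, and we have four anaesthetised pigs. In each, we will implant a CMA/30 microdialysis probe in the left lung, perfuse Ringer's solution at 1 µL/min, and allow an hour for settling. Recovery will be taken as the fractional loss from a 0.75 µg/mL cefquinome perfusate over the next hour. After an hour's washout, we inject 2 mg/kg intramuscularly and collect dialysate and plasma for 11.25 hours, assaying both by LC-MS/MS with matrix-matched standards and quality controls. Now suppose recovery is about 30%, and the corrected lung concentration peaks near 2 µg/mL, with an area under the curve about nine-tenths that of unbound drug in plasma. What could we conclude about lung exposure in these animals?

Let's start with what the instrument sees: intact cefquinome, picked out by retention time and mass transition, that has crossed a membrane which holds back albumin. Bound drug stays outside, and matrix-matched standards deal with ion suppression from Ringer's salts. A corrected peak of 2 µg/mL means about 0.6 µg/mL in the vial, which is comfortably measurable.

Now suppose none of the injected drug reached the interstitium. Could we still get that signal? Calibration leaves some drug behind, but 60 µL at 0.75 µg/mL with 30% loss is only about 14 ng, followed by an hour's washout. We would see a small, fading tail, whereas we have a rise to a peak and plasma-like total exposure. Blood around the insertion track could contribute too, but to dominate it would need continuous renewal for hours. A small clot simply equilibrates with the surrounding tissue fluid.

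Next, we measured loss outward and applied it to gain inward. Could those differ? They can when a drug sticks to the probe or undergoes saturable transport nearby. Cefquinome, however, is small, hydrophilic and only slightly protein-bound, so it should diffuse through the same resistances in both directions, and we calibrated in the same tissue at the same flow and a relevant concentration. For the true ratio to be 0.5, inward recovery would have to be about 54% against 30% outward, and nothing here suggests such a gap. A few points of error are more plausible: recoveries of 27% to 33% would give ratios of about 1.0 to 0.8.

So we can conclude that free cefquinome reaches the sampled lung interstitium readily in these anaesthetised pigs, peaking near 2 µg/mL, with overall exposure about equal to unbound plasma exposure. We shouldn't read the missing tenth as a barrier. Unbound plasma AUC is a reasonable proxy for interstitial exposure in these animals.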